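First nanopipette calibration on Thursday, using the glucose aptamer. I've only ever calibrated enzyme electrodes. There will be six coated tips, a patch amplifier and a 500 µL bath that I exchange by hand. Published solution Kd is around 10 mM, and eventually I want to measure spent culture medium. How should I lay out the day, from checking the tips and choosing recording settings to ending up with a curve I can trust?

Aim for a full curve on three good tips, allowing about 90 minutes each. Unlike an enzyme electrode, the tip reports binding through a small change in ionic current, so expect a saturating response that could go either way.

The day before, prepare 0, 1, 3, 10, 30 and 100 mM glucose in the aptamer's published binding buffer, which also lets the anomers equilibrate. Keep the salt concentrations identical. At 100 mM, sugar lowers conductivity by several percent through viscosity, enough to mimic binding, so prepare a matching control series with L-glucose, or sorbitol as a cheaper option.

- Start by checking all six tips in buffer with freshly chlorided Ag/AgCl wires. Very low or erratic current suggests a bubble or blockage, and very high current suggests breakage. Favour tips drifting less than about 1% in ten minutes.
- Use voltage clamp, sweeping ±0.5 V at about 0.1 V/s if your amplifier allows. Filter at 1 kHz, sample at 5 kHz, turn leak subtraction off and check for clipping.
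- Make three blank exchanges to measure handling noise. For each solution change, replace 400 µL four times, keeping the tip submerged and the final level constant.
- Work upwards in concentration, waiting about five minutes or until stable, then saving three sweeps.
- Finish with a washout and a repeat of 10 mM. Run the control sugar on at least one tip.

Plot the fractional current change at one voltage on the branch passing less current, normally near +0.5 V (pipette relative to bath). Changes in the DNA layer's charge density and ion permeability add there but tend to cancel on the other branch, which can look flat on a working tip. The balance can vary, so compare both against blank noise.

Subtract the control response and fit a Langmuir curve for each tip, or an empirical curve if that fits poorly. The apparent Kd may be well below 10 mM, so extend the series downwards if 1 mM already saturates. Trust the curve if the response clearly exceeds the controls, reverses on washing and repeats. If both sugars act alike, check the rectification ratio, which largely cancels viscosity, before suspecting the coating.

Leave spent medium until last because it can foul tips. Eventually, remove its proteins by ultrafiltration, calibrate in glucose-free medium and check several samples against your enzyme electrode.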